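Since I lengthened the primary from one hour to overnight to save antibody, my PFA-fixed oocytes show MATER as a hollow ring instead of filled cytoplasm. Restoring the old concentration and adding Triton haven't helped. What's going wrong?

My best bet is the extra time itself. PFA probably fixes lattice proteins such as MATER incompletely, letting them shift overnight into a ring that mimics poor penetration. Even a night in buffer before staining can do it.

Return to one hour at room temperature on the day you fix, saving antibody with smaller drops and fewer oocytes in each. If you must pause, refrigerate in buffer after the primary.

Not every lab sees this, so stain siblings for one hour, either immediately or after a night in buffer, then compare equatorial sections at identical, unsaturated settings.

- If waiting alone produces the ring, stain promptly. If overnight is unavoidable, fixing in 10% neutral buffered formalin helps, but only partly.
- If only overnight primary produces it, the rim may be dominating your display or soaking up the secondary. Try fourfold more secondary in 100 µl for three hours with rocking.
- If the drops shrink, suspect drying and use a sealed, humid box.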